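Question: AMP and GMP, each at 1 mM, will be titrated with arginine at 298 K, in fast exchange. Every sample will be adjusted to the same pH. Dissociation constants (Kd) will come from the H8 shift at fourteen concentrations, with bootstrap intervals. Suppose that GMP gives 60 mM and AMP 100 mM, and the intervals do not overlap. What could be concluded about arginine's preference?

Model answer: The obvious worry is that arginine changes the pH, but every sample is adjusted.

More troubling is that each estimate draws on a single source among several available. Resampling that source measures its scatter and leaves disagreement between sources invisible. Similarly, a bacterial gene's expression can rise with growth rate in one dataset and fall in another, possibly through noise or real regulation.

H8 is the lone dataset here. Other protons can give values different enough to reverse the order, for reasons that remain unsettled. The intervals therefore support only an apparent preference at H8, and declaring GMP the tighter binder would overstate the evidence.

To go further, fit each resolved, nonexchanging proton, including H1′ and AMP's H2. Extreme values often come from small or nearly straight curves. If only those disagree, rank by a shared Kd for each nucleotide, showing the individual values alongside. Conflicting large, saturating shifts need separate reporting. Repeat the ranking without each proton in turn, and call it probe-dependent if it flips. Confirm the preference by another technique, since pooling is unvalidated for amino acid–nucleotide binding.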